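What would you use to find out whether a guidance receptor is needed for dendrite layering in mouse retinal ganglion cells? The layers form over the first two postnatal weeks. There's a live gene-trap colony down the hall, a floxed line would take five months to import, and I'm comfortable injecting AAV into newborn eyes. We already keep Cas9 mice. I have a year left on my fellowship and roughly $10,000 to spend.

I'd inject AAV carrying guides into the eyes of newborn Cas9 mice. Sparse knockout tests whether ganglion cells need the receptor themselves, and you could have first results in about three months.

- Choose two independent pairs of guides against early shared exons, plus a control pair, and check cutting in cultured mouse cells. Three AAV2 preps should cost roughly $2,000 to $5,000, leaving money for cages and imaging.
- Include a fluorescent reporter, and Cre if your Cas9 is Cre-dependent. Inject about 0.5 µl intravitreally at P0 or P1, piloting dilutions from around 10^12 genome copies per ml to get separable arbors.
- Collect at P14 to P21 and measure dendritic depth against the two ChAT bands, blind to treatment. Start with five or six mice per condition, and treat the animal as the replicate.
- Identify the subtype with an independent marker, since a mislayered cell can pass for a normal cell of another type.

The main risk is timing. Expression, editing and protein turnover can take a week or more, by which point much of the layering has happened. Use self-complementary AAV if the cassette fits, and check receptor loss around P5 to P7 by staining, or at least check editing in sorted cells. Without early loss, a negative result says little.

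Meanwhile, get a few homozygous and littermate retinas from the gene-trap colony, provided the mutants survive long enough. It's a cheap first look and covers early development, though a phenotype could originate in other cells. Measure residual normal transcript and full-length protein, because splicing around the cassette can preserve some function. Even a trap with strong phenotypes may leave enough to spare a whole cell type, so report normal layering as "no defect detected with this allele". If a spared subtype seems to lack the receptor by staining, check developmental single-cell data. If AAV acts too late and the trap disrupts layering or has been validated against a deletion, make it your main experiment, with sparse viral labelling.

I'd import the floxed line only if the trap is lethal or leaky and you need embryonic deletion. Decide within the first month, since importing plus two generations of crosses would consume nearly your whole year. Ask whether its owners can send fixed eyes from a verified germline deletion, which would test any apparent sparing much sooner.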